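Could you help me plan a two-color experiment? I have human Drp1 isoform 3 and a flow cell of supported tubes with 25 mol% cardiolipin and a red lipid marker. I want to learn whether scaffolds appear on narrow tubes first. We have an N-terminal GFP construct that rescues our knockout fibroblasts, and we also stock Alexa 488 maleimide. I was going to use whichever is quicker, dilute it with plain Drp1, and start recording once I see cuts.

Make each probe prove itself alone first. Plain Drp1 can supply all the cuts, and adaptors may assist rescue in cells, so neither observation validates your probe.

1. Skip standard Alexa 488 maleimide labeling, which virtually erases lipid-stimulated GTP hydrolysis. Purify N- and C-terminal mEGFP fusions, expecting some impairment in both. BODIPY-FL iodoacetamide can retain stimulation but may promote aggregation. Check every preparation's solubility.

2. Run malachite green assays on each undiluted probe and on wild type, using 1 µM protein and 1 mM GTP at 37 °C. Divide the rate with liposomes (100 µM lipid, 25:75 cardiolipin:DOPC) by the lipid-free rate. Drop anything near one, and examine absolute rates too.

3. Give the probe alone ten minutes on tubes, rinse, and verify binding.

4. Record with a probe that passes both. One option is 0.5 µM each of C-terminal fusion and plain Drp1. Use a smaller fusion share if cutting lags behind wild type at matched radii.

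Reports conflict, particularly about the better terminus, so confirm this advice with your own preparations.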